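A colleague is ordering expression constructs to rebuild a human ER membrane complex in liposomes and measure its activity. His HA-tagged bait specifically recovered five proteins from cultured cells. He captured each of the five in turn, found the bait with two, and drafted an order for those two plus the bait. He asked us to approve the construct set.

The order should wait, because it may omit real subunits, and inactive liposomes would not reveal which were missing. Members of a membrane complex can co-precipitate in a single direction, so the three omissions are unjustified.

He should base the set on native PAGE of mildly extracted membranes, provided the complex survives it. Bait and candidates should be blotted side by side with untagged controls, since an anti-HA background band can pass for a large assembly. Every protein that reproducibly travels with the bait belongs in the order, given that all five already co-precipitate specifically.

Any candidate absent from that band needs a downward detergent titration before it is retagged, omitted or classed as merely associated. Detergent can pull off one component while the remainder still looks intact. This matters twice, because the same loss could occur when he purifies the recombinant complex.

Such behavior is not consistent across laboratories, so he should check retention of each protein in his intended purification buffer.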